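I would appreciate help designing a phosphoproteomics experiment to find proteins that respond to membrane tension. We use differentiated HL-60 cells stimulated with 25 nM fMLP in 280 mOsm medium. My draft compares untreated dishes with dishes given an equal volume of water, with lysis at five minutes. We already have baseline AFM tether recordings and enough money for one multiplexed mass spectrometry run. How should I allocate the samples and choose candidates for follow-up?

Establish that your treatment raises tension before spending that run. Your draft reaches 140 mOsm, where these cells can maintain both tether force and polarity. You could end up with a list of responses to dilution alone. At 70 mOsm, expect roughly twice the starting tension. The threshold between those doses is unmapped, and other labs' results are mixed, so verify it in your cultures.

1. Set up pilot dishes at 140, 105 and 70 mOsm. Add V(C₀/C − 1) of water to volume V, with C₀ at 280 and C as the target. The lowest dose takes three volumes. Hold fMLP at 25 nM throughout.
2. Inspect the cells. If their fronts persist, they are probably still compensating.
3. Obtain tether forces from each cell before dilution and at your five-minute harvest time. Touch it with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, pull back 10 µm, and hold. Read F from the step when the tether snaps.
4. Remove multistep traces, which reflect multiple tethers, and tethers older than 15 seconds, which actin can invade.
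5. Compute apparent tension from T = F²/(8π²B), treating bending rigidity B as fixed at 2.7 × 10⁻¹⁹ J. Select the least dilution that gives a repeatable increase within cells.
6. Check that this dose raises Akt S473 phosphorylation and releases WAVE2 from the membrane.
7. Divide the channels evenly among independent cultures in four conditions: undiluted medium, the validated dilution, a 40% radial substrate stretch, and cells plated on a pre-stretched substrate.

Compare each treatment with its own control, and prioritize sites that move in the same direction in both comparisons. Stretch should increase tension about as much as 70 mOsm without altering osmolarity, so shared hits are less likely to be side effects of severe dilution.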